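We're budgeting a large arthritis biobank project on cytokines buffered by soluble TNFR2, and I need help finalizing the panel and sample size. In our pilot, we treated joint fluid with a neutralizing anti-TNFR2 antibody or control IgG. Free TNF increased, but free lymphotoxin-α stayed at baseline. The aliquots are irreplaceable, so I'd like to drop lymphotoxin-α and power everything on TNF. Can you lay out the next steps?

Settle whether your antibody can strip lymphotoxin-α from TNFR2 before cutting it. If it can't, the pilot would look the same however much was bound, and more patients would only repeat the blind spot. Sharing a binding region with TNF does not guarantee shared release.

You can find out without using any biobank fluid. Bind each recombinant cytokine to its own receptor-coated wells for two hours. Only then introduce antibody or control IgG, bracketing the pilot dose and keeping cytokine steady. Include cytokine-only wells. Wash after roughly six hours and probe for what remains, making sure the signal is clear and below saturation. After blank subtraction, the proportion released is 1 − (antibody signal / control IgG signal).

Let that decide the panel. If lymphotoxin-α is readily released, dropping it is defensible, provided its ELISA ignores both your antibody and receptor-bound cytokine. If it stays attached, keep it and repeat the pilot with a verified displacer or a direct assay of complexes.

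Finally, calculate sample size from the variability and smallest worthwhile effect for each retained measurement.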